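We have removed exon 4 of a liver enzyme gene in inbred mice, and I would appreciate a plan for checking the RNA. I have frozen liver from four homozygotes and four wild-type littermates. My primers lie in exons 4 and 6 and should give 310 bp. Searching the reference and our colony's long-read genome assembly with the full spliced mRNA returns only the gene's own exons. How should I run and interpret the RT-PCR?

An RT-PCR band reports any RNA that carries both primer sites, whichever locus made it. That becomes a problem when a spliced mRNA has been reinserted elsewhere in the genome and is transcribed, because such a retrocopy can give a normal-sized band in a true knockout. Your search found only the gene itself, even in your own colony's assembly. There is no copy to distinguish, so the ordinary assay is appropriate.

1. Extract RNA from all eight livers in the same way, check its integrity and treat it with DNase. Keep this work away from amplified DNA.

2. Reverse transcribe equal amounts of each RNA, and prepare a matching tube without reverse transcriptase.

3. Amplify with your exon 4 and exon 6 primers, running both genotypes together with the no-RT tubes and a water control.

4. Amplify a housekeeping transcript from each cDNA. An empty target lane is informative only if that sample can support PCR.

5. Run the products on an agarose gel. Expect 310 bp in the wild types and nothing in the homozygotes or negative controls. That pattern shows that the exon 4-containing transcript is gone, within the sensitivity of the assay.

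6. If a homozygote gives the band, repeat its genotyping and test a fresh extraction with fresh reagents. The likely explanations here are a mislabeled animal, contamination or an incomplete deletion.

7. Run a second reaction with primers outside the deletion, for example in exons 3 and 6. Your first pair cannot see a transcript that skips exon 4. Sequence any shortened product and check its reading frame, since it might encode an altered protein.

If the controls behave, take blank knockout lanes at face value and report them alongside the result from the flanking primers.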